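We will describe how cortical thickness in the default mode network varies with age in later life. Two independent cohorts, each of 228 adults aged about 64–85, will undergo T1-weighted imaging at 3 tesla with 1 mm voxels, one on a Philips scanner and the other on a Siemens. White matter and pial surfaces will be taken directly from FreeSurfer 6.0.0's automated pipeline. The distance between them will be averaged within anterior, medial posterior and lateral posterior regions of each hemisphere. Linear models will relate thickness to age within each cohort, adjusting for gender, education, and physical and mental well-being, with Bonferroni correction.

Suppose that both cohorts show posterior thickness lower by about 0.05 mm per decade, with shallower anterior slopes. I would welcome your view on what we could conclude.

Let's trace a piece of cortex from the person to the slope. First the person has to volunteer, and the frailest 85-year-olds tend to be left behind. That probably flattens the slope somewhat, so we are describing people well enough to be scanned, but it is unlikely to create a decline.

Next the cortex becomes an image, and the image becomes two surfaces. Older people tend to move more, which usually makes cortex look thinner, and grey–white contrast fades with age, which can shift the inner boundary. Without editing, some dura may also be counted as cortex. Errors that track age could recur in both cohorts, so we need their size. Our slope amounts to about 0.1 mm across the age range. Motion bias in usable scans is roughly a few hundredths of a millimetre, and only part of that tracks age. To explain everything, the oldest group would need substantially degraded scans as a rule. Fading contrast and included dura need not push towards thinning at all. We should expect some distortion of the magnitude, which adjusting for surface defect counts would help gauge, but hardly the whole effect.

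Finally the distances become regional means and slopes. The 1 mm voxels do not prevent us from seeing 0.05 mm, because surfaces are placed with subvoxel precision and averaged over thousands of vertices. Each scanner's constant offset goes into its own cohort's intercept.

We can therefore conclude that posterior default mode cortex is thinner at older ages, by about 0.05 mm or roughly 2% per decade, and that this cross-sectional association replicates across two cohorts and scanners. The anterior slopes are descriptively shallower, and a direct age-by-region test would tell us whether that smaller contrast is reliable. How fast an individual's cortex thins would require repeated scans.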